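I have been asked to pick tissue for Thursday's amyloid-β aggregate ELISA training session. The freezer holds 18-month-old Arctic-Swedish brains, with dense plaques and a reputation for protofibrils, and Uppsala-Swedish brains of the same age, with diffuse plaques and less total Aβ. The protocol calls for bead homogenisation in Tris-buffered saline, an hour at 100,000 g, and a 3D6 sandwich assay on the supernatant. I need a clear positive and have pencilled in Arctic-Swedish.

A hasty switch to the diffuse-plaque brains would probably cost me signal. They can come out ahead when the preparation stops at 16,000 g, apparently because homogenisation releases plaque fragments that stay suspended. Our protocol uses 100,000 g, though, so that large material will be in the pellet. I need aggregates that remain soluble, and rapid deposition in the Uppsala-Swedish line may leave fewer of those. My original choice stands. I will take Arctic-Swedish tissue, follow the protocol and run the usual dilution series to set the working concentration.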